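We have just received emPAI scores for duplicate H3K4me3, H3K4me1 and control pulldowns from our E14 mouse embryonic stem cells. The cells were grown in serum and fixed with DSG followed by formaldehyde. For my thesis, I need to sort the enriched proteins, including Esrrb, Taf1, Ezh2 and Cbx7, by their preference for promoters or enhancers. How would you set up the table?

Provisionally call promoters where H3K4me3 scores higher and enhancers where H3K4me1 does, and show the ratio. Then flag Ezh2, Cbx7 and every other Polycomb subunit as unreliable by identity. Pulldowns report marks across everything a protein occupies, and Polycomb spreads around repressed promoters where both marks can be similarly low. Expect near ties, with PRC2 slipping into false enhancer calls even when duplicates agree. Annotate those as possible binding around repressed promoters. No universal cutoff is established, so check both marks in ChIP-seq across entire bound regions and their flanks.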